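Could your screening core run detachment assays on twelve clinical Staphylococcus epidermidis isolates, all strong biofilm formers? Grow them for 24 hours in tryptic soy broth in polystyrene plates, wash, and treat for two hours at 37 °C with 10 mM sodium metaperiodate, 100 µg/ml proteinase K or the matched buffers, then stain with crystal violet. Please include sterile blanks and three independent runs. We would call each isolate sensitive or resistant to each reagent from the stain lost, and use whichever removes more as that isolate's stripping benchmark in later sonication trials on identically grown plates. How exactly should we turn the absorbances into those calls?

I first need to consider what these calls must mean. Periodate can oxidize polysaccharide without releasing the biofilm, so resistance would be weak evidence about matrix composition, though labs differ in how often they see such resistance, and some see none. Here, though, the aim is only to find which reagent strips each isolate better, and the later plates are grown identically, so that ambiguity does little harm.

Could the buffer or washing remove biofilm by itself? Matched buffers account for that. Could a small denominator make the ratios unstable? That seems unlikely with strong biofilm formers. They are more likely to saturate the reader, which I can handle by diluting the solubilized stain into the linear range, treating the blanks alike and correcting for dilution.

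For each isolate, reagent and run, I would average the technical wells and subtract the corresponding sterile blank from both the treated and buffer means. Percent removal is then 100 × (1 minus corrected treated absorbance divided by corrected buffer absorbance). Corrected readings of 0.4 and 1.6, for example, give 75 percent. I would keep negative values and report the mean and standard deviation of the three run percentages, since runs are the independent replicates.

The cutoff is a convention, so I would fix it beforehand, calling a mean removal of at least 50 percent sensitive and anything lower resistant, with a borderline label where the runs straddle it. The benchmark is the reagent with the higher mean removal, recorded with its actual percentage. If their order flips between runs, they are effectively tied and either will serve. If both fall below 50 percent, the better one is simply a partial stripping benchmark.

I am confident that this design supports the intended comparison, so I would run it as proposed and make the calls at 50 percent stain loss relative to matched buffer.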